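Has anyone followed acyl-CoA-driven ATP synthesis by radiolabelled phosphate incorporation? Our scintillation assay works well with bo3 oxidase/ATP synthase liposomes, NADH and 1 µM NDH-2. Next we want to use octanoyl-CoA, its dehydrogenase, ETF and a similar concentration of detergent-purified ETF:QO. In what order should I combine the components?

Most people would first swap ETF:QO for NDH-2 in the reaction tube. Electrons will flow, but you may get little labelled ATP. Unlike NDH-2, ETF:QO can impair phosphorylation when added to sealed vesicles at around 0.5 µM or more, probably through proton leakage.

Put it into liposomes treated with 0.5% cholate, straight after the synthase and oxidase, incubate cold for 15 minutes, and then desalt. Add ETF, dehydrogenase and finally substrate during the assay. The threshold is not firmly established, so check yours by titrating ETF:QO into your NADH reaction.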